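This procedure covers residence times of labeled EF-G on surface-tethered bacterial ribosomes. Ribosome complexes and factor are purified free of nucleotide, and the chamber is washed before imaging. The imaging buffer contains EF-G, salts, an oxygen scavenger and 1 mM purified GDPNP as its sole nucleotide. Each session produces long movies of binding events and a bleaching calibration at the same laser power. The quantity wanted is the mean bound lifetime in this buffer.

Each event runs from EF-G's arrival until it departs, bleaches or outlasts the movie.

1. Use the single condition as planned. In mixtures, bound EF-G appears to escape by exchanging GDPNP for GTP, making its lifetime depend on their ratio. This buffer has no GTP, so no ratio series is needed.
2. Fit the dwells as usual, censoring truncated events because their ends were unseen.
3. Apply 1/τ = 1/τobserved − 1/τbleach, because bleaching shortens events, and report τ as the lifetime in GDPNP alone.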